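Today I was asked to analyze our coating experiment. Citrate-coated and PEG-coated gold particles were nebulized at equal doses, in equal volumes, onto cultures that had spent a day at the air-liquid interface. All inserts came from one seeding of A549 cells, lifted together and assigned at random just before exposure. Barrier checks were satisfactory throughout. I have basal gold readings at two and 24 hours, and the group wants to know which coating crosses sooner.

I will divide basal gold by deposited gold and compare the coatings directly at each timepoint, showing the spread between inserts. I would hesitate if each coating had gone onto a different cell line, because lines can build very different depths of surface liquid, and a deeper layer may delay crossing by diluting particles and lengthening their path. These inserts share one line and one history, were randomized, and received the same liquid volume. Starting depth therefore favors neither group, and the ordinary analysis answers the question.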